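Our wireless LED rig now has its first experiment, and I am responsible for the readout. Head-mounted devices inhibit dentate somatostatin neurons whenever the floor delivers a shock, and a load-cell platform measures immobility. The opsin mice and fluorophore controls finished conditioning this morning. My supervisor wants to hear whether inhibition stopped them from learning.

Leaving the LEDs off tomorrow could hide fear that requires the same inhibition for recall. Before that standard test, I'll program two minutes dark, three at training output, and two dark, with no shocks. Each mouse will visit the original arena and a new one in counterbalanced order, since somatostatin inhibition can work in new surroundings but some manipulations may not. If immobility reversibly exceeds baseline, unlike in fluorophore controls and added opsin mice shocked unlit, they learned. Other groups' findings disagree, so I'll verify this on our rig.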